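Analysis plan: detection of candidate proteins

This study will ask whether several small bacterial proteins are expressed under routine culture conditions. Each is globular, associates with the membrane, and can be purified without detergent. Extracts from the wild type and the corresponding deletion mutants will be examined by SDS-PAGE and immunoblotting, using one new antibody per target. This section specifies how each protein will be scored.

A protein can be present in an extract and still give no band once that extract is boiled. This is established for native Helicobacter pylori ComFC with one antibody. Its extent among other proteins is unknown, but ComFC shares the properties of our targets, so those properties cannot justify testing boiled samples alone.

The first blot for each target will therefore carry four equally loaded lanes, comprising boiled and unboiled halves of wild-type and mutant extracts in SDS sample buffer. Extracts will be kept cold with protease inhibitors and loaded promptly after buffer addition.

A band will count as specific if it is absent from the matching mutant lane, even if its apparent mass is unexpected. A specific band under either treatment will be scored as expression.

Targets with no such band will be reported as inconclusive, with a detection limit estimated by adding folded, purified protein to unboiled extract.

For subsequent blots, boiling will be retained where it gives an equal or stronger specific band. Wherever it diminishes the band, all samples will be run unboiled.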